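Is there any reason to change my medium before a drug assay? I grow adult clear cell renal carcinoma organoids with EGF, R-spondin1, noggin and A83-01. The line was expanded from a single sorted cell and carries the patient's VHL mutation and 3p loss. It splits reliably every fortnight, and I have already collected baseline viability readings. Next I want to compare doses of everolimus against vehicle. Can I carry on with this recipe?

Keep your recipe and run the dose series as planned.

The medium becomes a selection problem when a culture contains normal kidney epithelium, as fresh surgical material often does. R-spondin1 and A83-01 help those cells, while adult renal carcinoma generally does without both and still needs EGF. During derivation, you would therefore retain EGF and leave out the pair. You would confirm that choice by removing factors individually from tumour and normal cultures side by side, since genotype is an unreliable guide.

Your line, however, descends from one cell and has the tumour's alterations. There is no normal population for those supplements to favour. Reformulating would gain you no purity and could make your baseline readings harder to compare.

Seed evenly, use replicate wells across a broad everolimus range, and match the solvent concentration throughout. Use the same medium batch and exposure time for every well. Subtract the cell-free background, divide by the vehicle mean and fit the curve. Report the medium composition with your results, as for any drug assay.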